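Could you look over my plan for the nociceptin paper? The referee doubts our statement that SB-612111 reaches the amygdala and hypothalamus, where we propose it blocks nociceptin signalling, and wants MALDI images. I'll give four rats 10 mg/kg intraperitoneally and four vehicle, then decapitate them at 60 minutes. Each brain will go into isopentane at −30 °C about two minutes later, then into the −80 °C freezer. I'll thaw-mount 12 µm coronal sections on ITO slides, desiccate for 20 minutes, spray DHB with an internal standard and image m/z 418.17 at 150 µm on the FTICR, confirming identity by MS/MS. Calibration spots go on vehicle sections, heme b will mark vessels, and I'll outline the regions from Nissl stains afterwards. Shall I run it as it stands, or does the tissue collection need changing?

Our image will show ions at m/z 418.17 wherever they sit when the matrix dries, so we need to know whether anything other than drug that entered the living tissue could put them in those regions. An endogenous compound is unlikely to fool us, because we have FTICR mass accuracy, MS/MS and four vehicle brains. The usual oxidised or conjugated metabolites have different masses.

Blood is the next candidate, since we aren't perfusing. It typically occupies only a few percent of brain volume, and a lipophilic base like this should partition well into tissue. We won't resolve capillaries at 150 µm, but heme b will show whether the signal follows blood content. Perfusion would add delay and could wash drug out. The median eminence lacks a normal barrier, but our Nissl outlines let us distinguish signal there, or along the third ventricle, from signal throughout the hypothalamus.

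Could the two minutes before freezing change things? That would matter if we were measuring nociceptin itself or a labile metabolite, but SB-612111 has no ester or similarly fragile group. Even assuming a generous diffusion coefficient of 100 square micrometres per second, it would move about 150 µm along one axis in that time. That is one pixel in structures a millimetre or more across. Thin sections dry quickly, and spraying is the normal way to limit spreading during matrix application.

Could we miss drug that is there? Ion suppression varies between regions, but our sprayed standard corrects for much of that, and the spots on vehicle tissue will show our detection limit. A tertiary amine should ionise well, and 60 minutes after 10 mg/kg is a reasonable time to look.

We can't know the regional levels in advance, but we can be confident that the collection suits the referee's question. Let's run it as it stands.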